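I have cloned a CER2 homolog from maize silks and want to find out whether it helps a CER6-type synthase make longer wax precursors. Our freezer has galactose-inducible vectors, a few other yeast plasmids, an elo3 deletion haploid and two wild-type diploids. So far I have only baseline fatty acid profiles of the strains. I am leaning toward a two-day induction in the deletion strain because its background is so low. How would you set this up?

I would begin with constitutive expression in one of the diploids. After two days of galactose induction, a maize pair capable of making 30:0 may simply accumulate more of the shorter products, and you would assign it the wrong function.

1. Clone each gene behind GPD (TDH3) on a high-copy plasmid.
2. Prepare transformants carrying the pair, each gene alone and empty vectors.
3. Grow triplicates for 72 hours at 30°C in selective glucose medium. Keep this promoter, sugar and duration as a package, because their separate contributions are unknown.
4. Establish with standards that you can see traces of 30:0 and beyond, then score abundance and length separately.
5. Accept extension when the pair yields a longer product missing from all controls, and confirm it in your other diploid.

The deletion haploid can give a negative even with GPD and detectable expression. Whether the deletion or ploidy is responsible remains unsettled. Treat any upper length in yeast as provisional, and check the silk protein's role with plant mutants or complementation.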